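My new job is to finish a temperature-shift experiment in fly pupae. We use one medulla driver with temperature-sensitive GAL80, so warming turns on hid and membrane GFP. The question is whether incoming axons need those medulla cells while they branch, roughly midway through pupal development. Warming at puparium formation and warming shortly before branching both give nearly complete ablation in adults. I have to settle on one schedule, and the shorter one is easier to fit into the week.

Those adult images arise after Hid has accumulated, cells have died and debris has been cleared, which can take days. Matching endpoints could therefore hide very different surroundings during branching. Half the membrane signal might survive two days of expression, although that guide is thinly supported and needs checking here.

For each schedule, I will image early, middle and late branching alongside identically warmed, stage-matched controls without hid. Using R = mean GFP / mean neuropil counterstain in matched regions, I will calculate loss = 1 − mean R(ablated) / mean R(control). I will keep whichever schedule clears most during branching without disrupting the layers.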